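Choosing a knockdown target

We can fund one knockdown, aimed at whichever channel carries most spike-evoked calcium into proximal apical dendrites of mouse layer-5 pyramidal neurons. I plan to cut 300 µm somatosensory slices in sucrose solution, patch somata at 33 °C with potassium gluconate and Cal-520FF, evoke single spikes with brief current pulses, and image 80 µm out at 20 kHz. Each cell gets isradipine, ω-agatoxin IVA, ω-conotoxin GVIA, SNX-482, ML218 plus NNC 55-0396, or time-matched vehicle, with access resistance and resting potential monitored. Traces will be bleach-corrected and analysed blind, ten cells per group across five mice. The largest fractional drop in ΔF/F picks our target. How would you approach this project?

Cal-520FF reports free calcium, which depends both on the channels available and on the voltage waveform that opens them. A drop in ΔF/F measures a channel's share only if the drug leaves the backpropagating spike unchanged.

Dye saturation is unlikely with a low-affinity indicator and single spikes. Bleaching is corrected, and time-matched vehicle covers continued loading and rundown. Imaging at 20 kHz also resolves the rapid rise, helping to separate entry from slower release and clearance.

The waveform is less secure. SNX-482 blocks R-type channels but also potently inhibits Kv4 potassium channels, which restrain dendritic spikes. A taller or wider spike would admit more calcium through the remaining channels and could conceal a large R-type contribution. Even a perfectly selective blocker can mislead, because calcium entering through channels such as N-type can activate nearby BK channels that speed repolarisation. Removing that entry may broaden the spike enough to leave the transient unchanged or larger, although results on this differ between labs.

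A channel carrying little calcium and a major carrier whose loss is offset could therefore give the same result. Access resistance and resting potential would not distinguish them, since these potassium currents act mainly during the spike. A normal somatic spike would not guarantee a normal waveform 80 µm away either. Because the distortion differs between drugs, it could change the winner.

There is a substantial risk of funding the wrong knockdown, although a reversed ranking is not certain. The project should proceed with one change, which is to run the comparison with Kv4 and BK channels already inhibited in every group, for example with AmmTx3 and paxilline, and one precaution, which is to record the dendritic spike at the imaging site in a subset of each group. That background broadens the baseline spike and may itself shift the shares, so a target should be chosen only if it leads clearly while its blocker leaves the waveform essentially unchanged.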